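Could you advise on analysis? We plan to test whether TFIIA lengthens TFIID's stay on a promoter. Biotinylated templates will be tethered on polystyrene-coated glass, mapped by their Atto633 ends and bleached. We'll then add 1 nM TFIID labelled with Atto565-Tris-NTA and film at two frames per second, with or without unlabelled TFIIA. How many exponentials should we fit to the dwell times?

A fit describes whatever holds the protein in place, and each of your partners carries a chemical addition that the other can touch. Such additions bring charge and greasy surface, which can create contacts of their own. Immunologists meet this when a short peptide coupled to an antibody makes it bind cells lacking the antibody's target.

Your mapping dye, Atto633, has been reported to attract Atto565-Tris-NTA. The evidence is qualitative, so I can't tell you how frequent or long those visits would be. They would fall exactly on DNA positions and survive off-target subtraction. You could mistake them for a second TFIID binding state, or let them dilute a real TFIIA effect.

Take the dye off before collecting data to fit. Bleaching leaves a product attached, which may still stick. Reorder the labelled primer with an NdeI site about six bases from its 5′ end, checking that the template has no other. Map gently, digest in the chamber with the lasers off, wash, and exclude spots that still fluoresce. Then add TFIID and score against the saved positions. Compare cut and uncut control DNA, using both labelled protein and free label, to learn what the dye contributes. Fit the cut templates' dwell times with one exponential first, adding another only if the data require it.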